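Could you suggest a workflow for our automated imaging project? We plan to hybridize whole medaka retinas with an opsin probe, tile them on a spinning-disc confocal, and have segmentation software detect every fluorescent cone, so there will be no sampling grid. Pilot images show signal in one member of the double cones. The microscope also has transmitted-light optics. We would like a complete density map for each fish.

Even a complete census misses cones that are no longer on the retina, and hybridization appears to remove them in patches. Your software could faithfully map that damage. Hybridize just one eye per fish, and confirm across regions that virtually every intact double cone has one positive member. If that holds, image the fixed, unhybridized partner in transmitted light, segment the pairs, and map pairs per mm² as your opsin cell density. Losses under your protocol are unknown, so compare corresponding regions of the two maps to estimate them.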